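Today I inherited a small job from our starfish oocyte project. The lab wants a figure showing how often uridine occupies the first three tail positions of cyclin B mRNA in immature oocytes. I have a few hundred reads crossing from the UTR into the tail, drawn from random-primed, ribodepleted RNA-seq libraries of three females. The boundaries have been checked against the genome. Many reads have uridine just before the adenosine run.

I should tabulate the bases by position and report the frequencies as measured. A uridine peak at the junction needs particular suspicion when it comes from 3′ adapter ligation followed by gene-specific PCR, because those amplicons can show U rivaling A where other methods find little. With such data, I would want an independently prepared library before interpreting anything.

These reads come from random-primed, ribodepleted RNA, so they never went through that anchored amplification. They are already the kind of data I would request as a check, and the genome comparison has dealt with leftover UTR. I see no reason to commission more libraries for this figure.

For each of the three positions, I will divide the U count by the number of reads covering that tail position. I will plot each female separately, with counts and binomial intervals, and tally the reads in which U is followed by A. The legend will name the library method and say that the values describe the start of the tail. I can make the figure today.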